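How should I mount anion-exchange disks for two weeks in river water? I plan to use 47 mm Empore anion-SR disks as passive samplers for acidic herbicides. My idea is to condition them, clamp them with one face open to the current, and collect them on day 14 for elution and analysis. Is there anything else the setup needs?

Bare disks can start weakening after about a week in river water, making them hard to handle and process. The evidence is anecdotal and comes only from laboratory exposure, but the precaution is cheap: put a 0.2 µm polyethersulphone (PES) membrane over each disk. It causes no noticeable lag in acidic herbicide uptake.

If you need the faster uptake of bare disks, first check their durability in your own water and flow, and start with presence-or-absence screening over one to four days, a window unproven in the field. For your fortnight, cover them.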